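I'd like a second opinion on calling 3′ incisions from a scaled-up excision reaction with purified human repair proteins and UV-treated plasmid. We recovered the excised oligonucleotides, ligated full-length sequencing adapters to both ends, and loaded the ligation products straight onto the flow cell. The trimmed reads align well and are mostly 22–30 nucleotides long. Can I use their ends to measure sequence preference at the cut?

Yes, use the ends as they stand. False ends arise when library PCR, notably with KAPA HiFi, primes on adapter-like bases inside unligated fragments, and trimming then removes those bases. Your ligation products went straight onto the flow cell, so no library PCR could rescue a fragment missing its adapter.

Tally the 3′ ends by strand, extract the surrounding plasmid sequence, and compare it with sites at similar distances from dipyrimidines. Retain reads followed by bases matching the adapter's start, since filtering them would throw away genuine incisions.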